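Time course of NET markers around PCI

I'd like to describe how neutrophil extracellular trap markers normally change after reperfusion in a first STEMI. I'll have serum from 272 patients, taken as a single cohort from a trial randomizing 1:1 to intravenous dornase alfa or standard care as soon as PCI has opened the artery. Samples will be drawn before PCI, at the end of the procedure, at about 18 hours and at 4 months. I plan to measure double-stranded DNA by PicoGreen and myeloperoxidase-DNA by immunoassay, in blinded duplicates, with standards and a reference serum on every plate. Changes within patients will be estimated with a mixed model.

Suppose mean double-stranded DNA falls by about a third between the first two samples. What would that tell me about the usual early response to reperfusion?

Let's draw the timeline and mark what enters the blood. We take sample one, the artery opens, half the patients receive dornase alfa, and we take sample two. Dornase is DNase I, so between our samples we have given half the cohort an enzyme that digests the analyte. PicoGreen needs intact stretches of duplex, and its signal falls as these are cut into very short pieces. The myeloperoxidase-DNA assay offers no independent check, because limited digestion can release complexes while further digestion removes the DNA it detects.

Could that be large enough? With equal arms and similar baselines, no change under standard care and a two-thirds fall under dornase would give us exactly a one-third fall overall. That is plausible for a drug given to clear extracellular DNA. The enzyme also travels into the tube, where serum retains the calcium and magnesium it needs, so digestion can continue during clotting. Our standards and reference serum won't reveal this, and a pooled mixed model will simply average the arms.

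We should also follow the heparin normally given for PCI. It alters clotting, which itself releases DNA into serum, and can disturb chromatin and dye binding. If exposure differs between draws, it could shift readings in both arms. Its contribution is less certain than that of dornase, but we can record the timing and test it by spiking.

So the pooled fall would tell us little about the usual response, and it is likely to be substantially a drug effect. DNA in untreated patients could be flat or even rising. We should describe the usual course from the roughly 136 standard-care patients, using a treatment-by-time interaction to report dornase separately. If collection is still open, we should add promptly separated EDTA plasma, which limits both clotting-related release and digestion in the tube.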